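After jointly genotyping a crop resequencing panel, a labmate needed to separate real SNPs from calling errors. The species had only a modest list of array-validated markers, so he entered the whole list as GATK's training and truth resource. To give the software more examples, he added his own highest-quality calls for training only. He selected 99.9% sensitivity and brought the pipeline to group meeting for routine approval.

The extra examples leave the main weakness untouched. Some validated markers will probably be poorly called in this panel. They still influence training, and the cutoff must still accommodate all but 0.1% of truth sites, so similarly poor false calls will pass too.

He should screen the markers using their annotations in his own raw VCF, eliminating any with QD < 2, FS > 60, MQ < 40 or SOR > 3. The screened list should replace the original in both roles, training and truth, before he recalibrates the unfiltered calls.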